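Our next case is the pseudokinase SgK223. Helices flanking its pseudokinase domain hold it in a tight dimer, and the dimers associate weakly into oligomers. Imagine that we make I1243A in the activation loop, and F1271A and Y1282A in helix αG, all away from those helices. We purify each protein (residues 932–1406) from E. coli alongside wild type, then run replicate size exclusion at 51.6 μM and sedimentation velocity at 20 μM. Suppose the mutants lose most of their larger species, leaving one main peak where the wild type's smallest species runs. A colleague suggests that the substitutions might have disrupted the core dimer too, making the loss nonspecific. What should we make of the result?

The obvious reading is that the activation loop and helix αG help dimers associate, and that our substitutions weaken this contact while leaving the dimer intact.

Our colleague's alternative would undo that reading, because a protein that could no longer dimerise might lose its oligomers as a side effect. But it predicts something we would see. A monomer of this construct is roughly 53 kDa, against about 106 kDa for the dimer, so it would elute later and sediment distinctly more slowly. Gross misfolding would tend to give aggregates or broad, shifted peaks. Instead, we find one main peak at the position of the wild type's smallest species, which, for a tight dimer at 20–52 μM, is the dimer itself. Two methods agree on this, and all three substitutions lie away from the dimerisation helices.

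The obvious reading therefore holds. We conclude that the mutants remain dimeric, and that I1243, F1271 and Y1282 contribute specifically to the assembly of dimers into larger oligomers.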